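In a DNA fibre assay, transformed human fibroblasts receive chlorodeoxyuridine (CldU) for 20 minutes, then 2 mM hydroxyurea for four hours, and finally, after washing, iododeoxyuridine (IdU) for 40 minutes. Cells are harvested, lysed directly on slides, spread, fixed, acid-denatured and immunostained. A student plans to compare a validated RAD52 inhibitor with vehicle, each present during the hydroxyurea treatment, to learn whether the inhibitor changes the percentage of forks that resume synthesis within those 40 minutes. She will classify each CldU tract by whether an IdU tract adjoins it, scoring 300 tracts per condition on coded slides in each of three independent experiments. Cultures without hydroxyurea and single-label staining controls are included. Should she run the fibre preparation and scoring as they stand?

The result depends on a fork labelled with CldU remaining visible through the arrest and then acquiring adjoining IdU if it restarts. Some forks will terminate during the first pulse and be scored as stalled. That lowers apparent restart, but it happens before the inhibitor is added, so it affects both arms, and the cultures without hydroxyurea indicate its scale.

During the arrest, RAD52 inhibition could alter nascent-strand degradation, and a completely erased tract would leave the denominator. At roughly 1 to 2 kb per minute, however, the pulse labels 20 to 40 kb. Degradation on the order of a couple of kilobases per hour would remove about 8 kb, so the expectation is shorter tracts that remain scorable. She is classifying tracts, so shortening alone does not change the result. Synthesis resuming from a resected end would also replace the lost DNA with IdU, preserving the junction.

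Restart could instead occur by repriming, leaving a single-stranded gap. Such gaps are generally below or near optical resolution, and the parental strand holds the molecule together during spreading. There is no nuclease treatment, and acid denaturation follows fixation, so these forks should still show adjoining labels. They would rightly count as having resumed synthesis, since her question does not concern the mechanism. A fork that breaks and stays inactive would rightly count as a failure.

New origins fired after release mostly produce separate IdU-only tracts, which her rule excludes. Slow forks should still be detected, because even a fifth of normal speed yields at least about 8 kb in 40 minutes. A delay beyond that window is part of the outcome she has defined.

At the readout, the single-label controls cover antibody cross-reaction and coding covers scoring bias. Three hundred tracts give a sampling error of about three percentage points per condition, and three independent experiments should reveal a substantial, reproducible change.

None of these risks warrants altering the assay for this question. She should run the fibre preparation and scoring as they stand.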